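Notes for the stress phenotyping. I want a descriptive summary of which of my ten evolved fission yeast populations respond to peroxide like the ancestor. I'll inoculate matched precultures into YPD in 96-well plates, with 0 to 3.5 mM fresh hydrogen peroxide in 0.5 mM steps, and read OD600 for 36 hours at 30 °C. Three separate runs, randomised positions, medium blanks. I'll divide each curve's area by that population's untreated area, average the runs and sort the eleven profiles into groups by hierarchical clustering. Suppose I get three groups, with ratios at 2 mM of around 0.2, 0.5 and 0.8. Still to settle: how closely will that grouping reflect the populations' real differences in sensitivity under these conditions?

Let's first ask whether optical density can track growth here. It assumes dispersed cells with reasonably constant scattering, whereas fission yeast can settle, clump or elongate under stress. Dividing by each population's untreated area largely removes stable differences in size and yield. Peroxide-specific changes would remain, but turning 0.5 into 0.8 takes a 60% distortion. Modest shape changes are unlikely to do that, and heavy flocculation should show as erratic curves or visible clumps.

Next we ask whether another distance metric would regroup the populations. Our profiles share one scale and should mostly decline with dose, so metrics that retain magnitude, such as Euclidean and Manhattan, will see much the same separation. With centres 0.3 apart, a typical member must shift about 0.15 to become ambiguous, and neighbouring doses add support. Correlation distance would discard the magnitude we care about, so we have no reason to use it.

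We should therefore expect the groups to reflect real high, intermediate and low sensitivity well under these conditions, with only borderline members uncertain. We can describe those clustering with the ancestor as ancestor-like and show the dose profiles alongside, remembering that area combines lag, growth rate and yield.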